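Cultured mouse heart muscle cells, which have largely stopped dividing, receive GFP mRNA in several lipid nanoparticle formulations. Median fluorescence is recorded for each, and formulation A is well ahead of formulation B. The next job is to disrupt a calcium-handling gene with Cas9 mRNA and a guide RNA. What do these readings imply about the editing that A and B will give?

Brightness reflects delivery of one short transcript. Editing requires a long transcript and a small guide working in the same cell. Particles may handle each RNA differently, so brightness leaves both requirements unmeasured. Saturation can only shrink a lead, but changing cargo can reverse even a severalfold one. How often is unknown, and the evidence is limited to neurons.

It follows that the editing ratio must be measured. Load A and B with Cas9 mRNA and the same guide, treat at least three wells each at equal dose, and sequence after about two weeks. Calculate R = mean indel fraction of A / mean indel fraction of B, and choose using R and viability.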